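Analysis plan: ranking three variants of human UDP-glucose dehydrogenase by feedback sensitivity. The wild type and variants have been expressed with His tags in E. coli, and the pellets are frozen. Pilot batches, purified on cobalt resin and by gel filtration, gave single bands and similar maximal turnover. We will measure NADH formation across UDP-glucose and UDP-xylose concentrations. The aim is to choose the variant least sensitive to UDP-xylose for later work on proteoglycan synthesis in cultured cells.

The ranking requires ligand-free proteins. This enzyme leaves E. coli with most subunits holding UDP-4-keto-xylose, a UDP-xylose mimic that survives salt washes, dialysis and gel filtration. It causes a lag and inflates apparent Km values while barely affecting maximal turnover. Variants could retain different amounts, so the pilot batches will not be used.

**Preparation.** Each protein will be loaded on cobalt resin and washed to baseline with 50 mM Na/K phosphate, pH 7.8, containing first 300 mM NaCl and 5 mM imidazole, then 1 M NaCl, then 10% glycerol.

The decisive wash follows: **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. We will initially prepare 20 column volumes, omitting glycerol because it complexes borate and lowers the pH. Protein will be eluted with 300 mM imidazole in phosphate and dialyzed. Each variant's recovery and activity will be checked, since its tolerance of pH 9.2 is unknown.

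**Acceptance.** We will scan an imidazole-free aliquot at about 7 mg/mL, boil it for one minute, cool, centrifuge and scan the supernatant. For a 1 cm path:

- Nucleotide (M) = supernatant A262 / 9,820.
- Subunits (M) = (original A280 − supernatant A280) / 50,600, adjusting the coefficient if aromatic residues were changed.

Any batch whose ratio is not near zero will receive more borate washing. Wild type at 100 nM must also show no lag at 340 nm with 5 mM NAD+ and 400 µM UDP-glucose (pH 7.5, 25 °C), and regain one after five minutes with 1 µM UDP-xylose.

**Analysis.** Rates will be taken after any lag and before 10% substrate depletion. At least three saturation curves per protein will be fitted globally to v = Vmax[S]^h/(Kapp^h + [S]^h), with Kapp = Km(1 + [I]/Ki) and a separate h for each curve. Wild-type Ki should be roughly 0.4 µM. We will select the active variant with the highest Ki, taking confidence intervals into account.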